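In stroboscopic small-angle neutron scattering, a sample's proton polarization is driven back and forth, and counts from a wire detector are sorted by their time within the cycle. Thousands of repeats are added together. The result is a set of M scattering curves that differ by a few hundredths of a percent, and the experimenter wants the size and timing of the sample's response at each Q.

Summing repeats suppresses random noise but preserves everything synchronized with the frames, including variations in detector response. Such variations can make a beam spot seem to change in transmission, and can spread from that spot along the wires to low Q. Frames should therefore not be normalized by a spot.

For frame k, write I(Q,k) = B(Q) + s(Q,k) + d(Q,k), where B is static, and s and d are the zero-mean sample and detector variations. Removing the cycle mean leaves

Z(Q,k) = s(Q,k) + d(Q,k).

Isolating s requires a second equation. A matched solvent blank, with the same microwave cycle, trigger, frames, geometry and beamstop, supplies Z(blank) = d. It needs comparable statistics and a common scale.

To reduce noise, calculate for each run

C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).

Because s and d can differ in phase, subtract both blank coefficients from the sample's. The differences give the amplitude √(ΔC² + ΔS²) and phase atan2(ΔS,ΔC).

This assumes that d repeats between runs, which repeated blanks can test. Its size must be measured for each detector.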